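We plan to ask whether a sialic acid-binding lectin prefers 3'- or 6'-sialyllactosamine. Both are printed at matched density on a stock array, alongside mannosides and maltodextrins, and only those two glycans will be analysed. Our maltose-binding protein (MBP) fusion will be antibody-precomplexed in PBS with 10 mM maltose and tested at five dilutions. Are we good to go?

Best answer: Saturated spots could conceal a preference, but your dilution series addresses that. You do have a soluble blocker opposing tighter ligands on a surface, where blocking can fail, probably through multipoint attachment. With MBP, 10 mM maltose can leave signals on maltotriose and longer maltodextrins, which is why full specificity screens are better run in 10 mM maltotriose.

To mislead you, though, that binding must land on spots that enter your conclusion. MBP recognises neither of your sialylated glycans, so the maltodextrins may well glow without changing which of the two wins. Keep the maltose, run the five dilutions, and compare the pair as planned.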